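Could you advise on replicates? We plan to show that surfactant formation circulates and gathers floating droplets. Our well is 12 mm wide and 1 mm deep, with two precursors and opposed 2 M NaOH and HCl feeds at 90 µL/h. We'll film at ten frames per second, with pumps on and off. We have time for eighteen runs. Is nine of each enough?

Before counting runs, look at what your switch changes: it starts the reaction and also pours in concentrated material. When a comparison bundles the two, the reaction collects credit for both, however often you repeat it. Certain fluorescent protease probes, for instance, label serum albumin even with their reactive group disabled, so total fluorescence overstates enzyme activity.

Your feeds are the disabled probe, still capable of giving a signal. Nine pairs could yield a highly significant overestimate of the surfactant's role.

At this depth, opposed molar acid and base can produce paired vortices with no surfactant, possibly by buoyancy. Flow away from the base therefore doesn't identify a Marangoni effect. I would start with six complete runs, six without the first precursor and six without the second, all with identical feeds and depth. Record a pumps-off baseline before each. Score circulation and clustering as separate outcomes, expecting vortices throughout but clusters only in complete wells. Then use the scatter in speed to decide how many more runs you need.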